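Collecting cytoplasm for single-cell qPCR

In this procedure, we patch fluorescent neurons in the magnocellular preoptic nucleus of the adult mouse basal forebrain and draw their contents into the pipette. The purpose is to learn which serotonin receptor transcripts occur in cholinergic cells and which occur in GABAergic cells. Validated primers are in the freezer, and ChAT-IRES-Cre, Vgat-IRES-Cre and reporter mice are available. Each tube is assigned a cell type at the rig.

1. Plan on viral labeling for Vgat animals. This choice does the most to keep the tubes correctly assigned. Breeding to a reporter saves surgery, but cells then glow for life after even transient Cre expression. Well over half of the cholinergic population can be labeled that way, against a few percent after adult injection.

2. Use either a cross or virus for ChAT animals. Their specificity is normally similar and high, so convenience can decide.

3. For injections, use a fluorophore-only vector such as serotype 10 hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml. Cells are harvested singly, so full coverage is unnecessary.

4. Give about 30 nl in one hemisphere at roughly eight weeks old, after a trial injection has confirmed the coordinates. Schedule harvesting four weeks later to allow expression.

5. Inject Cre-negative littermates alongside them. Fluorescence in these mice signals Cre-independent expression and calls for a lower titer or a new batch.

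6. Reserve a few animals for histology, since what works in one lab sometimes fails in another. With either ChAT label, at least 95 of every 100 fluorescent cells in the target nucleus should also be ChAT-immunoreactive. Confirm the GABAergic label with a Vgat in situ probe.

7. Survey the fluorescence in each mouse from a cross. Individual animals sometimes show obvious ectopic expression and should not be harvested.

8. After validation, section coronally at 250 µm in cold NMDG solution and choose cells outside the injured tissue around the track. Make biocytin fills in some separate cells to confirm identity, because harvesting can compromise later staining.

9. Match the labeling route across treatment groups. In particular, cells given a chemogenetic receptor by virus need virally labeled controls, or a sampling difference could pass for a change in transcripts.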